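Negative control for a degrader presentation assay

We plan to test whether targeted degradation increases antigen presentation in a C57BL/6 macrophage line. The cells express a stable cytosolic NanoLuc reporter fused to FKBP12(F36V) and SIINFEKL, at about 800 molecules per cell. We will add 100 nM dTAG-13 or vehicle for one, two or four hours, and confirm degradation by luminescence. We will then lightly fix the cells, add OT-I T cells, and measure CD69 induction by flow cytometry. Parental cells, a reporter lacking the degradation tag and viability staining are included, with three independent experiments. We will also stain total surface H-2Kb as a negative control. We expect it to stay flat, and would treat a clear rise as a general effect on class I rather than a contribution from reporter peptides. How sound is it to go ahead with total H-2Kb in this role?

At about 800 reporter molecules per cell, the supply of SIINFEKL is tiny compared with the surface H-2Kb pool, which on a macrophage line is likely to be tens of thousands of molecules or more. Each reporter carries one epitope, so even complete degradation with perfect processing and loading would yield only about 800 complexes from the existing stock. In practice, most peptides are destroyed before they reach class I, and I would expect a small fraction of that number.

The main way this control could mislead is if the reporter peptides themselves raised total H-2Kb. Peptide supply can limit class I export, so degrading a very abundant protein with a strong binder could conceivably do that, and you would mistake a specific effect for a general one. Your copy number effectively rules this out. Continued synthesis adds some substrate during treatment, but a stable protein held at such a low level is being made slowly, and four hours of production should not close the gap.

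Nor would flat H-2Kb conflict with a positive T cell result. OT-I cells can respond to a handful of complexes, so CD69 can rise substantially after a change far too small to see with a total H-2Kb antibody. That difference in sensitivity is what makes the control useful.

It remains possible that dTAG-13 affects class I or the cells' stimulatory capacity independently of the reporter. A general rise in class I is just what your stain is meant to catch, while the parental cells and the reporter lacking the degradation tag address effects that do not depend on target degradation. Viability staining covers toxicity, and fixation stops further processing during the coculture.

I am confident that total H-2Kb is sound in this role, and that a clear rise would point to a general effect on class I. Go ahead as planned.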